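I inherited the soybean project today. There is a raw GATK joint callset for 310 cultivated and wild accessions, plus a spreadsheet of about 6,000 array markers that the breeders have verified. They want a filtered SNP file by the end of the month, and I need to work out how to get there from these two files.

I could recalibrate against the spreadsheet as it stands, but it only tells me that those SNPs exist. The model will see our reads at those sites, including the messy ones. If I demand 99.9% of the markers back, only about six can fail, and any further bad ones will pull the threshold down into the noise. So I'll look up each marker in our calls and strike it if QD < 2, FS > 60, MQ < 40 or SOR > 3. What's left becomes both training and truth for recalibrating the untouched callset.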